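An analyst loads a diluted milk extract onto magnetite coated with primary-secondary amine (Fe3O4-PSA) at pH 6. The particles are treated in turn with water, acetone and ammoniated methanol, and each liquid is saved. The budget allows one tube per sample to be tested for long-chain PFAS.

**Which tube should be tested?**
Send the acetone, in polypropylene without PTFE liners. Plain acetone can release long-chain PFAS from these particles in 30 seconds.

**Why not the ammoniated methanol?**
That choice suits weak anion-exchange cartridges, which hold PFAS through organic washes. These particles need no base for elution, so the last tube probably contains only leftovers and could read falsely negative.

**How can the choice be confirmed?**
The split between tubes is inferred from limited evidence. Process spiked milk and blanks, add labelled standards after elution, and measure every fraction.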